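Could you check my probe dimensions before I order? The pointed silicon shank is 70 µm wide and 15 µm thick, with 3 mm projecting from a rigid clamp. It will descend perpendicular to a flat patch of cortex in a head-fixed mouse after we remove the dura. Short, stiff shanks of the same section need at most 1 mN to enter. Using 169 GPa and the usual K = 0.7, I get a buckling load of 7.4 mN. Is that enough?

Your tip meets flat, stable cortex squarely, so the tissue should hold it in place. Pinning becomes unreliable on curved, mobile targets with tough sheaths, such as ganglia, where skating or rolling calls for K = 2. Your preparation has none of those features, so keep K = 0.7.

Your arithmetic is right: with I = wt³/12, the load π²EI/(0.7L)² is about 7.4 mN, roughly seven times your highest entry force. That leaves ample room for scatter and fabrication tolerance. Order the probe as drawn, align it carefully, and insert as usual.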